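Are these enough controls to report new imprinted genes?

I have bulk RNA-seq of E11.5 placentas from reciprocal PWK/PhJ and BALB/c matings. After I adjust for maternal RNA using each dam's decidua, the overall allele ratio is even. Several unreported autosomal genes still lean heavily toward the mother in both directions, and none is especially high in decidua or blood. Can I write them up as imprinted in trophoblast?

Not yet, because contamination can pass every one of those controls. The maternal cells stuck to a placenta come from the thin zone contacting invasive trophoblast. Their characteristic genes look ordinary in whole decidua, where other cells swamp them, so your adjustment removes too little for exactly those genes while balancing the rest. Reversing the cross does not help, since the passengers are always maternal.

A biallelic gene's maternal share is (1 + f)/2, where f is the fraction of its transcripts made by maternal cells. A few highly expressing cells supplying 70% of them would give you 85%.

First locate each transcript by RNA in situ hybridization or spatial single-cell data. If maternal cells along the boundary express it, your bulk ratio cannot be interpreted, even when trophoblast expresses it too. Then measure allele use in cultured trophoblast or in single cells with a confirmed fetal genotype, from both crosses.

Meanwhile, leave these genes off your imprinted list. Report a maternal tissue bias that could reflect either interface cells or imprinting.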